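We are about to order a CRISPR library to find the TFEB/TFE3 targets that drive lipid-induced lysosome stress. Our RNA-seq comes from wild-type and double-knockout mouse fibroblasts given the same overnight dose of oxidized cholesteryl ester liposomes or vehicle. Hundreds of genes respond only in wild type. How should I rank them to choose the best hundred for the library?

Genes land on that list either because they need the factors or because they need lipid that the knockout never received. These knockouts can accumulate less dextran even when fed, and liposomes may leave their cholesterol unchanged. Ranking now could fill your library with genes that respond perfectly well without TFEB/TFE3. The deficit isn't seen consistently across labs, so test your lines before ordering.

1. Titrate dose and time, sampling early and extending the knockout's doses upward. Monitor vehicle toxicity.
2. Measure total cholesterol per milligram of protein in washed cells, and subtract the vehicle value to get load. Confirm lysosomal delivery by imaging.
3. Repeat the sequencing at concentrations giving several matching loads, with one duration and an equal-dose arm. Remeasure load in sister wells.
4. Within the shared range, fit expression = genotype + load + genotype × load.

Rank genes by how much of their load response the knockout loses, and verify that lipid activates the factors in wild type. If loads never overlap, postpone the order and try another delivery route.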